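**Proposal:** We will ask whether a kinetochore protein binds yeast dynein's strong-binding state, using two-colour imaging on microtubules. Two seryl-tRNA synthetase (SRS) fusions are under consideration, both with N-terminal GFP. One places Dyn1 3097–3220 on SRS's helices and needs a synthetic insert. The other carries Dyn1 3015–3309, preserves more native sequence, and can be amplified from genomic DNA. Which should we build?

**Review:** The extra native sequence is a coiled coil that governs the domain at its tip. When such a control element is cut and fastened to something rigid, the endpoints set how its strands line up. A longer fragment can therefore be a worse model of the state you want.

Here the element is dynein's stalk, and 3015–3309 is known to behave as the weak 89:82 alignment. Its microtubule affinity is roughly ninefold below the shorter design's, and it can recruit less partner per bound molecule. You might reject a real interaction.

Build the 3097–3220 graft. Join the domain directly to 23 residues of SRS's outgoing helix and 29 of its return helix, with no flexible linkers. Express at 16 °C, purify at pH 8.0, and confirm a microtubule Kd near 1 µM before adding the kinetochore protein. If you have reason to think that it touches the stalk, use 3019–3309 with K3077C and A3250C instead, form the disulfide, and keep all subsequent buffers non-reducing.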